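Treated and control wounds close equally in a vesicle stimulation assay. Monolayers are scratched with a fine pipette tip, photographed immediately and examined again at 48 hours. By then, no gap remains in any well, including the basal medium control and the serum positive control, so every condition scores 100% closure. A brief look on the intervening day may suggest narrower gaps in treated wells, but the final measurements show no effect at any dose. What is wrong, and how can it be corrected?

The endpoint is too late. Once every wound has closed, differences in speed are invisible, so the vesicles may still be active.

Run a pilot with basal and serum controls, imaging the same marked positions at 0, 6, 12, 18 and 24 hours. Choose the time when basal wounds are 30 to 50% closed and serum is clearly ahead, then repeat the doses with that endpoint fixed, measuring open area against each wound's starting area.

If closure is still too quick, widen the scratch with a 1 mL tip. Wash off residual serum and starve overnight in 0.5 to 1% serum to slow basal closure and limit proliferation. Should division still contribute, pretreat with mitomycin C, typically 5 to 10 µg/mL for two hours. If the controls never separate, switch to a transwell assay.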